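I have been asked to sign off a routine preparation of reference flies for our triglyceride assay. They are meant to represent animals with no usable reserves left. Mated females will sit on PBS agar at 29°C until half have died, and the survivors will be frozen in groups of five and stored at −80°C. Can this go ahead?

We would be using deaths to certify that a store is empty. But when a treatment changes several conditions together, animals may begin dying with some of that store still available.

PBS changes mineral intake as well as calories, and flies on it can die before their reserves require. Our baseline could thus contain usable fat, making us underestimate the available reserve in every sample compared with it. Lipid is still shifting in oenocytes and fat body after day five, probably later than we would harvest.

I won't sign yet. I'll pilot 2% agar with only the holidic salts, trace metals and buffer, which for unexplained reasons extends survival to an upper range of about ten days. Running PBS alongside, I'll measure triglyceride and glycogen daily and near death, and accept a harvest time only if both have levelled off at their minimum.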